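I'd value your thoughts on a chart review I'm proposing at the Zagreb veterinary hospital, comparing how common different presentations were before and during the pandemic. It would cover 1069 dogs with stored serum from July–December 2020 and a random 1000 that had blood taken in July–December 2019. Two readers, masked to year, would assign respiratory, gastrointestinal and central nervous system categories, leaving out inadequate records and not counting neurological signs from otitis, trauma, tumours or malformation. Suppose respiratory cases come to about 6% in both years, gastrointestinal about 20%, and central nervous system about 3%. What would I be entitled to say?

I picture a dog falling ill, waiting for its owner to act, travelling to hospital and perhaps having blood drawn. Its signs go into the chart at that visit, so nothing that later happens to the serum changes the outcome. What matters is which dogs complete that journey. Pandemic owners might have delayed visits, and having serum stored may select slightly different patients from having blood taken. But to hide a real change, selection would have to offset it closely, and three steady categories make that less likely. I would still compare caseloads and exclusion rates.

Could the dogs differ in age or sex? Suppose, roughly, that puppies rose from 10% to 15% of patients and had twice the gastrointestinal risk. That would move a 20% prevalence by only about one percentage point. At the same hospital in the same months, I wouldn't expect enough demographic change to matter, and the charts allow adjustment.

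Then I ask what these numbers could miss. Rough 95% intervals on the differences between years are ±2 percentage points for respiratory, ±3.5 for gastrointestinal and ±1.5 for central nervous system presentations, the last being about half the baseline.

I would be entitled to say that, among blood-sampled dogs at this hospital, these presentations were about equally common in both periods, with no evidence of a large shift. I couldn't extend that to incidence across Zagreb or conclude that SARS-CoV-2 never makes dogs ill, since mild or rare disease would barely move these totals.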